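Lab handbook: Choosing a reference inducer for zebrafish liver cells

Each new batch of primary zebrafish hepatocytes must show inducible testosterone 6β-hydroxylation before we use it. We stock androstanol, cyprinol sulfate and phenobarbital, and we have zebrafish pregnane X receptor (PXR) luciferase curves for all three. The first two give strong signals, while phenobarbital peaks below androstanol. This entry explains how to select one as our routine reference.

1. Use the luciferase curves to set doses, but choose the reference in hepatocytes. Reporters roughly predict active concentrations yet can misrank maxima. Provisionally expect phenobarbital to give about twice androstanol's activity, and cyprinol sulfate to add little.

2. Take phenobarbital to about 3 mM, checking viability. It induces even though fish lack the constitutive androstane receptor, but its half-maximal concentration (EC50) is near 0.9 mM, against 20 μM for androstanol. Stopping at 100 μM misses most of its effect.

3. Expose for 48 hours alongside vehicle controls, so that induction can develop. Quantify the 6β product separately, because unresponsive products dilute the signal.

4. Fit activity = baseline + (maximum − baseline) × C^n/(EC50^n + C^n), where C is concentration and n is the Hill slope. Select on the maximum, which sets the assay window.

5. If a strong reporter agonist disappoints, replenish it or measure it in spent medium. Hepatocytes may clear steroids and bile salts quickly, although that explanation is untested.

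6. Confirm your choice in another preparation, because the evidence for this ranking is limited.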